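It is easy to count every surviving colony as a success after inducing chromosome shuffling in yeast and selecting under stress. Yet most can be unshuffled. Shuffling kills or slows many cells, probably favouring those that escape it, although their stress tolerance is unexplained. A readout of growth need not come from the altered individuals.

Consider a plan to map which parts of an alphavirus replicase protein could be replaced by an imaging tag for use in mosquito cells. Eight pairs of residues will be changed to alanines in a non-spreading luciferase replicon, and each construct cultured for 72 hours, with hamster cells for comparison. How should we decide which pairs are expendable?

The candidates will be judged after self-copying, which rewards any copy that sheds a harmful change. The alanines correspond to shuffling, luciferase to colony counts, and restored wildtype genomes to escapers. Ranking by brightness could therefore put the tag on essential residues. Yeast workers can select for a marker of the shuffling enzyme's activity, but these changes can vanish after delivery and must be read directly.

A double-alanine replicon can become largely wildtype within 48 to 72 hours in one host while staying defective in another. Before declaring any pair expendable, sequence RT-PCR products from its input and from DNase-treated RNA at 24, 48 and 72 hours. At each altered base, divide the wildtype peak height by the summed heights, remembering that Sanger traces can miss variants below 10 to 20 percent. Reject pairs whose wildtype fraction climbs. Shortlist those with stable sequence throughout the replicon and normal early kinetics.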